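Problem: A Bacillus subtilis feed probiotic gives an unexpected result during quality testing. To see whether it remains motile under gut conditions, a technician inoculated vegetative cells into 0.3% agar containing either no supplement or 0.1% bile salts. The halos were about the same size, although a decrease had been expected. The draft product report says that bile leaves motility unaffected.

Halo size reflects both the cells and the resistance of the gel. Bile salts can soften 0.3% agar even at 0.1%, so easier passage could conceal poorer swimming. The evidence is limited, so compare bead sinking in your own uninoculated plates.

Grow cells to mid-log phase with and without bile, wash gently, inoculate identical bile-free plates at once, and measure early. Finding no difference remains inconclusive, because cells may recover after washing. Before writing "unaffected", film both cultures in their own broths and compare speed and the fraction swimming.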